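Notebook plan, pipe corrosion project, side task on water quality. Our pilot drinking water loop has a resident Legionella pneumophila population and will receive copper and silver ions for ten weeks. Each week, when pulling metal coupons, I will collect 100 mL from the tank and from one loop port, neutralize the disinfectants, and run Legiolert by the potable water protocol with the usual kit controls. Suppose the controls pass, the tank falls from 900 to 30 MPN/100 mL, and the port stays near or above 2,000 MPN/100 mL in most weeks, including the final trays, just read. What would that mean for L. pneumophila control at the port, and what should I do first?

Start with what a positive well tells you. Legiolert scores brown color or turbidity after growth in a selective medium, and we infer that L. pneumophila caused it. Usually that inference is good. The kit controls show that the reagent works and the handling is clean, but they cannot show that every other organism in your loop stays negative.

Real persistence at the port is plausible. Biofilm shelters cells, and corroding metal and deposits can remove copper and silver from solution, so the port may receive a weaker dose than the tank. Pulling coupons could also shed biofilm into samples, although any Legionella released would still be living in the loop. Poor neutralization would lower counts, so it cannot explain the high ones. Counting uncertainty grows as a tray fills, but could not create such a large gap week after week.

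Now consider what ten weeks of metal exposure does to everything else. It can favor tolerant bacteria, and some waterborne organisms, including Pseudomonas and Stenotrophomonas, can turn these wells positive when abundant. A population established at the port could give high readings every week even while Legionella declined. The falling tank count does not exclude this, because the two sites can support different communities, and repeating the same test would repeat the error.

These explanations call for different responses, so identity matters before any change in dosing. Fortunately, the final trays still hold the organisms that produced the signal.

Treat control at the port as unconfirmed: persistence is plausible, but false positives are a real risk, and these counts cannot separate them. First, keep the final trays and have several positive port wells subcultured now on BCYE agar with and without cysteine, plus selective GVPC, with isolates identified to species. Until then, handle the port water as Legionella-positive.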